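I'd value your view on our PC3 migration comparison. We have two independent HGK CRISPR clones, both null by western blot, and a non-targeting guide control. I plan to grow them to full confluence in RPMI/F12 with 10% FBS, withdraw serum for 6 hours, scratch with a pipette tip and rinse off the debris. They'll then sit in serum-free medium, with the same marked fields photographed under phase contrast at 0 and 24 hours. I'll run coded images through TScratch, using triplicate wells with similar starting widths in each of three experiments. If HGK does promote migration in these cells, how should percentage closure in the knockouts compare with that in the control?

The main thing besides movement that could differ between your lines is division, since new cells also fill a scratch and a growth difference wouldn't cancel against the control. PC3 cells double in roughly 25–35 hours in serum, but yours will be confluent, starved for six hours and then kept serum-free. Some will finish cycles already begun, so I'd roughly allow a 10–30% increase over the assay. Only the difference between lines matters, and most new cells will arise well behind the edge. That could contribute a few points of closure, but mimicking a substantial migration defect would take a large growth difference under conditions that suppress growth. I wouldn't add mitomycin C for this.

The other difference is ancestry. Each knockout is a clone with its own baseline motility, which the non-targeting control doesn't share. That could make the two knockouts differ in the size of their defect. To hide a substantial HGK effect, though, both would have to be unusually fast by chance, so agreement between two independent nulls is reasonable protection.

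Percentage closure also depends on starting width, because the same advance closes more of a narrow gap. Your similar widths and paired images of marked fields deal with that, and the lines share the same medium, rinsing and analysis.

If HGK promotes migration, both knockouts should show lower percentage closure than the non-targeting control at 24 hours, leaving more open area in TScratch. Closure may be modest in all lines without serum, and the knockouts will probably still move somewhat, since HGK is only one input to motility. A consistent reduction in both clones can reasonably be read as impaired migration, and I'd run it as planned.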